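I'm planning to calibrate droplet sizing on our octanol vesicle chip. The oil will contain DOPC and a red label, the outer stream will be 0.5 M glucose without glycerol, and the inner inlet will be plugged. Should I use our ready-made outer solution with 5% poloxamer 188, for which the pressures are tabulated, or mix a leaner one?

That much surfactant without the usual cosolvent can be hard on thin films, possibly because tension becomes uneven as oil leaves them. In glycerol-free double emulsions, the result can be burst vesicles. Labs disagree on how often, so people making them should test dye retention on a small scale and try 0.1% w/v if it fails.

For that to happen, though, there must be a water core with a bilayer forming around it. With the inner inlet plugged, you'll make plain oil-in-water drops, which have neither.

Use the ready-made 5% solution at your tabulated pressures, let the flow settle, and size the drops as usual.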